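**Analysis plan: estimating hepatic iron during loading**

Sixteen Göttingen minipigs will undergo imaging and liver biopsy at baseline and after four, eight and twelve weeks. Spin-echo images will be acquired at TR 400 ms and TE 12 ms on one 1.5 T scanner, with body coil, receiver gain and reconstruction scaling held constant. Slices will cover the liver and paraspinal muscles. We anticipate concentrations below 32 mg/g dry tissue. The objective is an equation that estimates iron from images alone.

**Primary predictor.** We will use undivided mean liver signal, S. Normalizing to muscle corrects differences in scaling, which should be minimal here, and introduces muscle variability. At this TR and iron range, the net result can be poorer precision.

**Measurement.** A reader will outline approximately 10 × 10 mm of homogeneous liver on a central slice, excluding vessels and artifacts, and an equal paraspinal area for comparison.

**Model.** We will fit ln(biopsy iron) = a + b × S, with animal as a random effect and residual variance depending on signal. Estimates will be reported as exp(a + b × S).

**Decision rule.** Since the preference for liver alone rests on sparse evidence, an identical model will use liver/muscle. We will compare residual scatter, then omit each animal in turn and plot its percentage differences from biopsy. The ratio will replace S only if it reduces error within our range.

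**Quality control.** A phantom will be imaged on every scanning day. Any change of scanner, coil, gain or scaling will suspend use of the equation.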